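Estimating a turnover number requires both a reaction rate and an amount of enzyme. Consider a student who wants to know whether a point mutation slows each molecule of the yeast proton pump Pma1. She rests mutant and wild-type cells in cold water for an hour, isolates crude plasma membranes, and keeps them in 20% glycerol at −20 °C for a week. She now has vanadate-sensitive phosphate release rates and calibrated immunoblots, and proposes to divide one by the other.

The quotient is meaningful only if the rate belongs to Pma1. Glucose starvation, which includes a rest in water, removes about 80% of the pump's activity. Frozen storage by itself removes about half, despite glycerol. Combined, they can make activity undetectable while the protein still blots strongly. Other ATPases also respond to vanadate, so the student could be dividing their rate by the amount of Pma1.

She should obtain the rates again as follows.

1. Harvest both strains without starvation and assay the membranes that day, reserving separate portions for blots and protein measurement.
2. Measure replicate rates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin.
3. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. This correction fails in strains with oligomycin-resistant transporter variants.
4. If the result clearly exceeds replicate scatter, divide it, in nmol/min/mg, by nmol Pma1 per mg, and then by 60 to obtain turnovers per second.

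The loss estimates rest on limited evidence from crude membranes kept at −20 °C and assayed at pH 7.5. Testing one preparation before and after storage shows what applies locally.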